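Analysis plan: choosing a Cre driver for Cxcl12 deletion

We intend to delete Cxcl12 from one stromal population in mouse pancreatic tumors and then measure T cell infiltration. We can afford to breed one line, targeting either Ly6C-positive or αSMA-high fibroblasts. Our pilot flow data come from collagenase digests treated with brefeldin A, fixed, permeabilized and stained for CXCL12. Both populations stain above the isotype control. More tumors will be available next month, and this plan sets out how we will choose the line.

The choice requires knowing which population synthesizes CXCL12, and the pilot cannot tell us. Staining after permeabilization also detects chemokine held on the cell surface by receptors or heparan sulfate. Brefeldin A leaves that material in place, and the isotype cannot expose it because the staining is specific. Capture can account for over half of a population's signal, so we could delete the gene in cells that barely express it and wrongly conclude that CXCL12 is irrelevant.

1. We will keep new samples in brefeldin A through digestion and incubation, for about four hours altogether.

2. We will divide each digest. One aliquot will receive anti-CXCL12 while intact and cold, before fixation and permeabilization, giving surface signal. The other will receive it after permeabilization, giving total signal. Antibody, concentration and cytometer settings will match, and each aliquot will have its own background control.

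3. From background-subtracted medians, we will calculate internal signal = total − surface, and surface fraction = surface / total, for each population in each tumor.

4. Because fixation alters staining, these estimates are approximate. We will check them by blocking surface epitopes with unlabeled antibody of the same clone before staining internally.

5. We will compare populations on internal signal and measure Cxcl12 by qPCR in sorted cells, since internal protein may have been endocytosed.

6. We will examine tumor and endothelial cells in the same way before naming a main source.

We will target the population in which internal protein and transcript both support the greater production. Mostly surface signal with little transcript will count against a candidate, although it does not exclude some synthesis. If the measurements disagree, breeding will wait for in situ hybridization.

Evidence for subset-specific capture is limited to one chemokine in one tumor model, and the subtraction is not a validated correction. The decision will therefore rest on measurements in our own tumors.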